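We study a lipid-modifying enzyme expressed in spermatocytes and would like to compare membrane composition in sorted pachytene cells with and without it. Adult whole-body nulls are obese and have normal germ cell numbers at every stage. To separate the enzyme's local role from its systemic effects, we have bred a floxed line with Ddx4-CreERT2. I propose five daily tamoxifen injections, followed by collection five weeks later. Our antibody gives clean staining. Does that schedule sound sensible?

Waiting several weeks is the standard way to clear residual protein, and it fails when the deleted cells die or arrest. In that case, cells that escaped recombination come to dominate the sample, and you must collect early. Your nulls, however, retain normal numbers at every germ cell stage. Cells evidently reach and pass through pachytene without this enzyme, so go ahead with five weeks.

That interval also suits your question. The pachytene cells you collect will descend from spermatogonia exposed to tamoxifen, and the intervening divisions will have diluted both the old enzyme and the lipids it made.

Give control littermates the same injections and collect them on the same days. Fix a piece of testis from each mouse for routine histology and antibody staining, since recombination varies between animals. Sort with identical gates, check purity, and extract equal cell numbers with internal lipid standards. Randomize the run order and treat each mouse as one replicate. There is no reason to spend additional animals on a closely spaced early series.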